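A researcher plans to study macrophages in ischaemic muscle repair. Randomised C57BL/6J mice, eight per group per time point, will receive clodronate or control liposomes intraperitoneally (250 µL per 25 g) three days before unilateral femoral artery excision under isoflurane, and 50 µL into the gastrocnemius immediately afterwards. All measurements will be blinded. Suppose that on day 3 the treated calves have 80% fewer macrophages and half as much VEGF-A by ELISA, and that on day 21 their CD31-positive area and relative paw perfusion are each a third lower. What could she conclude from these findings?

Clodronate liposomes kill cells that engulf them, so their selectivity depends on uptake, which raises the question of whether neutrophils or T cells were lost too. To explain these results, those cells would have to fall substantially. T cells take up very little, and the free drug crosses membranes poorly. Neutrophils can ingest liposomes and be temporarily dampened, but they are rapidly replaced from marrow and their numbers generally hold or rise. Loss of either is therefore an unlikely explanation, whereas the 80% fall in macrophages is large and measured in the affected muscle. Control liposomes account for the injections and lipid load.

She can reasonably conclude that macrophages, including those recruited from blood monocytes, are needed for full revascularisation in this model. Depleting them halves early VEGF-A and leaves both endothelial area and perfusion a third lower at three weeks. This fits macrophages promoting vessel growth by supplying or inducing VEGF-A, although showing that VEGF-A mediates the effect would take a rescue experiment.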